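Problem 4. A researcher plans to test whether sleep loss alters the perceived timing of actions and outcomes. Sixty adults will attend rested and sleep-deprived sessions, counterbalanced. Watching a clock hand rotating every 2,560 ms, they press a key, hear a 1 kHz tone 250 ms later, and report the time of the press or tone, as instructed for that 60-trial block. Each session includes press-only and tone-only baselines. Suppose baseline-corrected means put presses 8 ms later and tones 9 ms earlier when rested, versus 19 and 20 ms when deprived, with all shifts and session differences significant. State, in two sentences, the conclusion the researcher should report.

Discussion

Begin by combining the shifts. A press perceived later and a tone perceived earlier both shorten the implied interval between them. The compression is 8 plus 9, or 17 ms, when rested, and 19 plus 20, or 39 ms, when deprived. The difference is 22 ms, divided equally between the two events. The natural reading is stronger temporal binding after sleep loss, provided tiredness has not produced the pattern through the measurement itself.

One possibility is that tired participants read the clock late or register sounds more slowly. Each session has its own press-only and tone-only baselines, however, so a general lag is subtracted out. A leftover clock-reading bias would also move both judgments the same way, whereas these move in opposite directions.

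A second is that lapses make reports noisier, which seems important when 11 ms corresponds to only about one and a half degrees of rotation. Symmetric noise would average out, but would lapses be symmetric? On a paired trial there are two clock positions to remember, and a tired person may sometimes give the wrong one. That error always points inward, by about 250 ms, and has no counterpart in the baselines. Dividing the shifts by the delay gives about 3% when rested and 8% when deprived. Roughly two confused trials per block rising to five would thus reproduce the result, including its near symmetry, with perception unchanged.

Binding may still be real, but only the individual trials can separate the accounts, since confusion predicts an unshifted main cluster plus a few reports near the other event. The two sentences should read as follows.

Sleep deprivation increased the combined inward shift of reported press and tone times from 17 to 39 ms. This could reflect wrong-event reports rising from about 3% to 8% of trials, so a perceptual interpretation must await person-by-person comparison of false-report, null and causal-inference models on the untrimmed data.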